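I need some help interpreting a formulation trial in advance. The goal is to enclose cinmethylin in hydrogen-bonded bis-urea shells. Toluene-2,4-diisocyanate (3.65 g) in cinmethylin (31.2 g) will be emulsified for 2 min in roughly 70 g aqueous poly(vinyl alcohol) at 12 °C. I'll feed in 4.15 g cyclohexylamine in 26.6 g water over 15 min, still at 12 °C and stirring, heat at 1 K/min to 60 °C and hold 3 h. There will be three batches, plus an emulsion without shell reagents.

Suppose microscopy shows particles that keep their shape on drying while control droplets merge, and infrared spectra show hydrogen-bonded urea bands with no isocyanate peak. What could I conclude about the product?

Let's put the amounts on the board. We have 21 mmol of diisocyanate, giving 42 mmol of isocyanate groups, and 42 mmol of cyclohexylamine. That is just enough to cap both ends, and a monoamine cannot extend a chain. We expect about 7.8 g of bis-urea, or 20% of the particle mass, which is ample for a wall.

Could water compete? Hydrolysis makes an aromatic amine, which can attack another isocyanate and form oligomers. These would also show urea bands and consume the isocyanate peak, so infrared cannot exclude them. To change our description of the shell, however, water would have to take a substantial share of the groups. The diisocyanate is sheltered in oil at 12 °C, where hydrolysis should take roughly hours, and it waits only 2 minutes before the 15-minute feed begins. Cyclohexylamine reacts orders of magnitude faster than water and partitions readily into the oil. By the time we heat, most groups should already be capped. We therefore expect oligomers to be a minor impurity, perhaps a few percent as a rough estimate.

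Could the particles hold their shape without having shells? Poly(vinyl alcohol) alone cannot explain it, because the control droplets merge. Bis-urea could precipitate throughout the droplet, but amine arriving from outside and a poorly soluble product favour deposition near the interface. A fractured particle viewed by electron microscopy would confirm the hollow structure.

We can reasonably conclude that the isocyanate has been consumed to the infrared detection limit and that the cinmethylin droplets are most likely enclosed in solid shells made predominantly of hydrogen-bonded bis-urea, as intended. To claim strictly polymer-free shells, we would analyse dissolved, washed shell material by size-exclusion chromatography or LC–MS. Loading and release rate would need their own measurements.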